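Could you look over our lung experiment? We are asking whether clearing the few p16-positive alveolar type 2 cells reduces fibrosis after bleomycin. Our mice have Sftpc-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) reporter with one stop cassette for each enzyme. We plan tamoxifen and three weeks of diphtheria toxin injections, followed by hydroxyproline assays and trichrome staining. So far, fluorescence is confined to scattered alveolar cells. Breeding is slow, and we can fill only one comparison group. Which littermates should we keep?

Keep the Sftpc-DreERT2;DTR littermates that lack p16-CreERT2, and give them both tamoxifen and toxin.

Keeping the p16 driver instead is appealing because it matches the knock-in. However, Dre removes its stop throughout the type 2 population. If the remaining stop leaks, repeated toxin could kill ordinary type 2 cells, which can itself scar the lung. Controls without Dre would be spared, so a useful ablation could look weak and a neutral one harmful.

1. List the cells each driver leaves behind one stop. Estimate unwanted killing as population size × fraction recombined × probability of lethal leak. Until you know the leak rates, give priority to the abundant type 2 cells.
2. Match tamoxifen, toxin and bleomycin schedules exactly between groups. If breeding improves, add p16-CreERT2;DTR mice and mice with both drivers but no DTR.
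3. Before the main cohort, run the full schedule in Sftpc-DreERT2;DTR mice without bleomycin, with and without toxin. Measure cell death, collagen and an injury marker such as lavage protein. Your fluorescence pattern cannot replace this, because cells that look dark may make enough receptor to die.
4. Select the shortest course that clears the target with little background injury. Repeat the pilot before extending treatment, particularly past four weeks. Use another system if background damage nears the benefit you expect.
5. Map the scarring as well as measuring its total. Bleomycin injury is patchy, so location will be less telling than in the liver, and the pilot will matter more.
6. State in your report that the p16 knock-in and Cre effects are unmatched.

This concern rests on limited observations in liver, and leak is a proposed explanation. Your pilot will show whether it matters in these lungs. If the construct proves functionally tight over the full schedule, matching the p16 driver may become the better use of your single group.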